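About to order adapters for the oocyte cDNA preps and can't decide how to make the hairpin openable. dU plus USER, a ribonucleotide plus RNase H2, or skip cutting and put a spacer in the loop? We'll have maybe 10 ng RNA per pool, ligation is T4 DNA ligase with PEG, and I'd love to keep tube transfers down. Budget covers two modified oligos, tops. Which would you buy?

I'd buy the dU hairpin and open it with USER. It is well established, and cutting removes the snapback that competes with PCR priming. Spend your second oligo on the same design with a spacer in the loop, which gives you an enzyme-free fallback.

Put the dU in the stem arm that you will discard, with paired bases on both sides, so that the primer site stays attached to the cDNA. Pairing matters particularly for Thermolabile USER II. For ligation to the cDNA 3' end, order both oligos with a 5' phosphate, a short random overhang and a blocked 3' end, purified by HPLC or PAGE.

I'd ligate, do a bead or column cleanup, then digest in fresh buffer with 1 to 2 units of USER for 15 to 30 minutes at 37°C. Keep that cleanup even at 10 ng. Thermolabile USER II can leave most ligated hairpins closed in a heat-inactivated ligase and PEG mix, which usually costs far more complexity than purifying does. A second cleanup before PCR removes cut adapter fragments that could form dimers, so add PCR mix straight to the digest only if your blank stays clean. Remember that the PEG in your ligation shifts the bead cutoff towards smaller fragments, including adapter. Many proofreading polymerases also stall at any remaining uracil.

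The spacer is better if minimal handling matters most. It stops the polymerase copying around the loop, but the stem can still close over the primer site, so keep it short. I'd skip RNase H2, since it needs a paired ribonucleotide and leaves a nick that surviving ligase could reseal, with no saving in steps.

Before using oocytes, try both adapters on 10 ng of spare RNA, including a no-USER control and a blank. Check cleanup recovery too, since it may fall with trace material. Start near 1 µM adapter and titrate down if dimers dominate. Choose by qPCR and the size trace together, since dimers amplify well too. Use low-bind tubes throughout and include a UMI, so that you can count the molecules you actually recovered.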